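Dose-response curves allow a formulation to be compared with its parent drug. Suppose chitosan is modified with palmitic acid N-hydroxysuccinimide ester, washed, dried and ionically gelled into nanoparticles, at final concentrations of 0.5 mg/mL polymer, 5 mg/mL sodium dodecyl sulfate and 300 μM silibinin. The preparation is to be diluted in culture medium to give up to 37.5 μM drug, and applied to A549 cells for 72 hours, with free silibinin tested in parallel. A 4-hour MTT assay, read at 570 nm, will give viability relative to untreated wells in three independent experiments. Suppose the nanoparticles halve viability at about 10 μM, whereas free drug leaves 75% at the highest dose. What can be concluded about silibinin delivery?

The preparation contains ten times as much sodium dodecyl sulfate (SDS) as polymer, and the only wash comes before the detergent is added. Reaching 10 μM silibinin means a 30-fold dilution, which leaves about 17 μg/mL polymer and 170 μg/mL SDS, or roughly 0.6 mM. The modified chitosan might have some toxicity, but is unlikely to halve viability at that level. The SDS, however, is in the range that kills cultured cells, and reaches 625 μg/mL at the top dose. Chitosan cannot sequester most of it, because the stock has roughly 3 mM amino groups against 17 mM detergent. Any serum in the medium would give only partial protection.

The vehicle could therefore account for the entire difference, and neither untreated wells nor free drug controls for it. The formulation is more toxic, but nothing can yet be concluded about delivery. The particles should be freed of excess SDS, their drug content remeasured, and the assay repeated against identically prepared blank particles, alone and with free silibinin.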